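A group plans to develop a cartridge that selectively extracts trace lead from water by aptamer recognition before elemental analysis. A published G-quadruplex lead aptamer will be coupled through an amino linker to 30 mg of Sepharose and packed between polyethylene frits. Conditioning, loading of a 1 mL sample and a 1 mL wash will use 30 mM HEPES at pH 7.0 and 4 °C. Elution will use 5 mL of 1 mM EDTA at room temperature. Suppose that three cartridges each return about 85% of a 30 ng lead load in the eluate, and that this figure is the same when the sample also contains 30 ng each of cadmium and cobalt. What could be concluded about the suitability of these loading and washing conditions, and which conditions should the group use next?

My first inclination is to accept the conditions, since 85% recovery is reproducible and survives two competitors. But I need to know what is holding the lead.

Contamination could inflate recovery, although it would have to supply much of 0.85 × 30 = 25.5 ng consistently to explain the result. Precipitation seems unlikely at this trace concentration, and HEPES binds lead only weakly.

That weak binding raises another concern. This buffer supplies few competing cations, so lead is free to stick to DNA phosphates, residual charged groups on the Sepharose and possibly the frits. One millilitre of the same buffer may remove very little of it. EDTA would then strip lead from all these sites, so a cartridge with no specific recognition could also return 85%.

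Do cadmium and cobalt rule that out? The loads are only 30/207 ≈ 0.14 nmol of lead, 30/112 ≈ 0.27 nmol of cadmium and 30/59 ≈ 0.51 nmol of cobalt. With even a few nanomoles of sites, all three could bind without competing. Unchanged lead recovery does not tell me that the other metals were rejected.

I conclude that these conditions retain and release lead, but have not been shown to be selective. I think nonspecific retention is a substantial risk, though these data cannot establish it.

I would next keep the pH, temperature and elution, and add a competing salt to the loading and wash buffers, comparing, say, 0, 1 and 10 mM magnesium nitrate. Magnesium should suppress electrostatic binding without occupying the quadruplex channel as potassium can. My two precautions are to run scrambled, non-quadruplex DNA and DNA-free cartridges alongside, and to measure all three metals in the flow-through, wash and eluate against unspiked blanks.

I would adopt the lowest concentration at which only the aptamer cartridge retains lead while cadmium and cobalt pass through. I expect, with moderate confidence, that some added salt will be needed.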